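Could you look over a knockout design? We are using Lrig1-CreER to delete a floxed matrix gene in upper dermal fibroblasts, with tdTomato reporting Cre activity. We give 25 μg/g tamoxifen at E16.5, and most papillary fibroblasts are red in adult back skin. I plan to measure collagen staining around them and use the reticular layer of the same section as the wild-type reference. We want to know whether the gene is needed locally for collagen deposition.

Use tamoxifen-treated, Cre-negative littermates as your reference, comparing matching layers. Your reticular dermis may contain knockout cells, which could mask an effect. Although sparse induction mostly hits arrector pili and dermal papilla, efficient induction like yours also reaches many sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat. The extent is poorly quantified, so calculate red PDGFRα+ cells over all PDGFRα+ cells per compartment and mouse, scoring sheath separately. Then test deletion directly in deep fibroblasts, because your gene and the reporter may recombine at different rates.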